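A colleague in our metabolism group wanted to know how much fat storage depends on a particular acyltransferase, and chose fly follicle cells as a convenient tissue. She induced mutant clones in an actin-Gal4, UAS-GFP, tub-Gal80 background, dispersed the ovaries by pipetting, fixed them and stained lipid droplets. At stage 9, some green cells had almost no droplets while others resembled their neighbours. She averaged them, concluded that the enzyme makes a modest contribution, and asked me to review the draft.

The average may understate the enzyme's role. At stage 6 and beyond, this system can label non-mutant cells, probably because Gal80 no longer contains Gal4. When a fraction f of green cells is mislabelled, the measured effect is roughly (1 − f) times the real one. This leak is poorly documented, so she should check stage 9 chambers from matched flies without FLP under identical conditions.

My main request is secure genotypes. She can score before stage 6 if droplets are measurable then. Otherwise, she should repeat stage 9 using loss of ubiquitin-driven nuclear GFP.

That repeat needs gentler preparation, because pipetting live ovaries can leave healthy-looking patches without GFP or staining. She should separate with needles and reserve pipetting, with 1000 µl tips, for fixed tissue. Twin spots outside polar and stalk cells support a clone, whereas residual GFP or dim adjacent nurse cells suggest injury. Condensed DNA with diffuse nuclear signal warrants exclusion. Identically prepared ovaries incapable of forming clones provide the damage control.

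If verified mutants still store fat normally, a biological explanation becomes reasonable.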